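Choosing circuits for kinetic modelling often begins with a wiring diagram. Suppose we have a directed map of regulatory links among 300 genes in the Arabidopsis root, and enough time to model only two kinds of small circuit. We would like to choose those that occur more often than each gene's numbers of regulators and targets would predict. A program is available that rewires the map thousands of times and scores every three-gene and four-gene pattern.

The natural move is to run it once and model the top two. However, successive edge-switched networks can be so alike that even 10,000 give very different significance on a rerun. Run at least four differently seeded chains, comparing histograms, means, spreads and verdicts. If they disagree, add switches before and between samples, and treat lasting disagreement as unresolved. Check also whether the program scores concentration, the count divided by all connected subgraphs of that size, which can reverse a verdict. Our question concerns counts, so model circuits whose count enrichment holds in every chain.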